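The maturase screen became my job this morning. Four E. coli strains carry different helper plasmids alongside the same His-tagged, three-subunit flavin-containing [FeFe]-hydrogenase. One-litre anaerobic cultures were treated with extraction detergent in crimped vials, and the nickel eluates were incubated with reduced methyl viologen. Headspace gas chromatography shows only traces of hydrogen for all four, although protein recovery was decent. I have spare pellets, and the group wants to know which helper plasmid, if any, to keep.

A quick report would say that all four plasmids fail, when every strain may have made good enzyme that we then ruined. Detergent extraction can leave only a few percent of such a complex's activity, even though the protein still purifies. The chromatograph cannot distinguish that from failed maturation.

I will therefore sonicate the spare pellets in buffer with dithiothreitol and flavin. I need both changes, since nobody has pinned the loss on detergent rather than oxidation or cofactor escape. Giving up the crimped vials is acceptable, because nitrogen-saturated buffers and argon flushing of pellets, suspensions and extracts can protect the enzyme adequately.

Each pellet gets 10 mL of 50 mM Tris-HCl, pH 7.5, containing 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol, 2 mM flavin mononucleotide, lysozyme and DNase I. I will run the submerged probe near 20% amplitude, alternating 5-second bursts and pauses, under argon and below 10 °C in ice water. Three to five minutes of bursts is only an untested guess at this volume, so I will sample until released protein levels off.

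After a sealed spin at 20,000 × g and 4 °C for 20 minutes, the supernatants go immediately onto nickel equilibrated in the flavin-free version of the buffer.

For every extract and eluate, I will divide the hydrogen evolution rate by milligrams of protein. I also want uptake rates, using benzyl viologen at 578 nm and 37 °C, with hydrogen-saturated buffer against a nitrogen-saturated blank and about 20 µg of purified protein. These will tell me about dye activity only.

Our enzyme might tolerate detergent, as the precedent is slim. Halving one pellet and lysing it both ways with equal additives will show that. I will also test buffers with and without fresh dithionite, provided the resin can take it, since some relatives reportedly keep better with it. Only then will I rank the plasmids.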